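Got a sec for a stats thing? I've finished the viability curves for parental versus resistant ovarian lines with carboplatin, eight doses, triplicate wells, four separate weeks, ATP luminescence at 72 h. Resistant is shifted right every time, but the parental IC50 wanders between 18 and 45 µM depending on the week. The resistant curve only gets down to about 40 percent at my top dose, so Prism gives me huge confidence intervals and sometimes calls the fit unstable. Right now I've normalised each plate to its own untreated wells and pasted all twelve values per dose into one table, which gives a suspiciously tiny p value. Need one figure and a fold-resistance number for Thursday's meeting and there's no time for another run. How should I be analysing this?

Analyse it as four paired experiments. The triplicates are technical replicates, so treating them as twelve independent values is what makes your p value so tiny. A parental IC50 of 18 to 45 µM across weeks is not unusual, and pairing absorbs the drift shared by both lines.

Keep your normalisation, subtract medium-only blanks if you have them, and fit each line separately for each week with a variable-slope curve, fixing Top at 100. The instability arises because the resistant data never reach a bottom plateau. Fix Bottom at 0 for both lines if the parental curve approaches zero. Report the absolute IC50, the concentration giving 50 percent of untreated signal, which your data bracket if the resistant line reaches 40 percent. If those constraints fit badly, interpolate on a log dose scale between the two doses either side of 50 percent, using the same method for both lines.

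Divide resistant by parental IC50 within each week, then report the geometric mean of the four ratios with its 95 percent confidence interval. Prism's ratio paired t test on the four IC50 pairs gives you that and the p value together. Check that the ratio is the right way up. If the resistant line doesn't cross 50 percent in one week, report that ratio as a lower bound rather than extrapolating or dropping it. You could instead compare all four weeks at 60 percent viability, or use area under the curve over the same dose range, though that won't give a fold resistance.

For the figure, plot viability against log carboplatin concentration, showing the mean and SD of the four weekly means, with a dotted line at 50 percent and no curve beyond your top dose. Add a small panel of IC50s on a log axis, joined by week. Caption it "X-fold resistant (95% CI Y to Z), four independent experiments, each in triplicate, ATP assay at 72 h."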